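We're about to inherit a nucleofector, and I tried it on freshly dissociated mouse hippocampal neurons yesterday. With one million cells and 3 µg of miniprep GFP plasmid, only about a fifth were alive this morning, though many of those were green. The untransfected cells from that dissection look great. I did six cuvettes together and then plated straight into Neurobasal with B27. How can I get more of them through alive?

My best bet is that the cells sat too long in nucleofection solution while you handled six cuvettes. Miniprep endotoxin and the lack of a recovery step may also have contributed.

1. Resuspend and pulse one sample at a time, then immediately add 500 µL of warm medium.
2. Recover for 5 to 10 minutes at 37°C in low-calcium medium such as RPMI, transferring gently.
3. Use 1 to 2 µg of endotoxin-free plasmid.
4. Plate densely in medium with 5 to 10% serum, changing to Neurobasal/B27 after 2 to 4 hours.

Confirm the mouse neuron program (O-005 on a II/2b), and compare your miniprep with the kit's pmaxGFP and a pulse without DNA. If all three fare badly, try two million cells or a gentler program. Around half surviving is respectable.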